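It is tempting to count every blood cell making interferon-gamma after a day with peptides as a T cell that recognises them. That overstates the response, because true responders induce other lineages to join in. Those lineages must be excluded using separate markers. Any shared signal needs an independent test of identity.

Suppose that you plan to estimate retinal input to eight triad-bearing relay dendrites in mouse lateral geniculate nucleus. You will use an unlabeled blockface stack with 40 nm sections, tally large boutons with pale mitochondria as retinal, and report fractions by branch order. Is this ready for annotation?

This tally also depends on a signal that outsiders may carry. Pallor replaces interferon, and the bystanders are interneuron dendritic terminals (F2 boutons), which could inflate the retinal fraction. They can be equally large and pale, so appearance alone cannot establish origin. Findings differ between labs, so check your stack as follows.

1. List pale and ambiguous boutons of every size.
2. Inspect their whole surfaces. Record those that both make and receive synapses as F2.
3. Trace the rest, excluding interneuron parents and accepting axons with consistently pale mitochondria.
4. Report the putative retinal share of all boutons, with and without unresolved candidates, and state how many pale boutons were F2.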